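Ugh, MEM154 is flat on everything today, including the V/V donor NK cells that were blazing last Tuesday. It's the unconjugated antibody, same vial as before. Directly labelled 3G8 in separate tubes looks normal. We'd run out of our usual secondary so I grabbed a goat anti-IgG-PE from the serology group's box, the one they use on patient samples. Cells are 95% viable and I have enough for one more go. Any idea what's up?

It's almost certainly the secondary. One used on patient samples will be anti-human IgG, and MEM154 is a mouse IgG1. Normal 3G8 staining shows that CD16 is still there.

Check the label, then borrow an anti-mouse IgG-PE, ideally a human-adsorbed F(ab')2. Before spending your cells, test it on MEM154-coated anti-mouse compensation beads, with uncoated beads alongside. Your current secondary should be flat there too.

Use last Tuesday's MEM154 concentration, wash twice, and add the secondary for 20 to 30 minutes on ice. Include the V/V donor and a secondary-only control. Add any other mouse antibodies afterwards, following a wash and a mouse serum block.

If today's tubes are still cold and unfixed, wash and restain those first, since the MEM154 is probably still bound.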